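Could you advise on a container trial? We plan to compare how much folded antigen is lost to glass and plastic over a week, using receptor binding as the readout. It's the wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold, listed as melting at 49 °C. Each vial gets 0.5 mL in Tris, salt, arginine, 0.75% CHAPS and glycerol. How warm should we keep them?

Look first at what is plentiful in both sets of vials. An ingredient included just to keep things dissolved can join in through sheer numbers. Sugar chemists meet this when pyridine, their solvent, attacks a reactive sugar and diverts it into an unwanted salt.

Your detergent wouldn't react like that, but it probably clings to unfolded protein and so favours that state. Too warm a trial would then rank containers using partly unfolded antigen, and might condemn a good one.

Your 49 °C applies without detergent. In 0.75% CHAPS the midpoint is about 37 °C, so plan on 25 °C. The comparison is imperfect, and reports on other proteins are mixed, some even showing stabilisation. Before filling vials, record tryptophan fluorescence melting curves in your full buffer and in a CHAPS-free version. Choose a temperature 10–12 °C below the full buffer's midpoint, where its curve is still on the baseline.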